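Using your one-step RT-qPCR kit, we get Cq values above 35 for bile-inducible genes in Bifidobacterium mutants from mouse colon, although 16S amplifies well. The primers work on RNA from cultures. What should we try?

Most likely there is too little Bifidobacterium mRNA, since 16S is abundant enough to amplify even from poor samples. Run a Bifidobacterium-specific housekeeping mRNA assay, such as rpoB, on neat and 1:10 RNA, with no-RT controls.

If it is also late, enrich for bacteria using snap-frozen colon contents or mucus scrapings, bead-beat, and concentrate the RNA. Targeted preamplification is a fallback.

If dilution costs much less than 3.3 cycles, remove inhibitors with a cleanup column, or lithium chloride precipitation if the mice received DSS. Spiking in culture RNA reveals inhibition when signals are too weak to dilute.

If housekeeping mRNA is strong, your genes may simply be uninduced, as most bile acids are absorbed before the colon. Compare with wild type and ileal contents. If only wild type induces them and your mutants aren't growing, test an unrelated inducible reporter in the mice, early and at sampling, since starved cells may stop inducing genes generally.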